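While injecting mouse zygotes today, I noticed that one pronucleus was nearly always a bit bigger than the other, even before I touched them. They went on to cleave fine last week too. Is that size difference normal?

Yes, that's normal. In mouse zygotes the paternal pronucleus is usually the larger one, while the smaller maternal pronucleus tends to lie nearer the second polar body. Both grow and move towards the centre as the cycle progresses, so their appearance varies a little with timing.

For pronuclear injection, the larger one is the usual target because it is easier to hit. Turn the zygote so that it sits near the needle, focus on its edge, avoid the nucleoli and look for slight swelling to confirm delivery. The zygotes to set aside are those with three pronuclei, or with only one when you recheck an hour or two later.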